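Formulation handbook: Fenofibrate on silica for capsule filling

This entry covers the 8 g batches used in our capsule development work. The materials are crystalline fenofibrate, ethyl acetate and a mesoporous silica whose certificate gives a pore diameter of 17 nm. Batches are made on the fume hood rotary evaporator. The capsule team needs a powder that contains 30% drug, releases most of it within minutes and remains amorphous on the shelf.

The usual approach is to evaporate at 40 °C under vacuum, but this leaves some crystals and gives markedly slower release.

1. Dissolve 2.4 g of fenofibrate in 100 mL of ethyl acetate and add 5.6 g of silica. Isopropanol tends to leave more crystals, and acetone gives poorer storage stability.
2. Boil at atmospheric pressure (77 °C), vented and turning at about 50 rpm, until no liquid shows. This is the critical step, probably because hot solvent keeps the drug dissolved while it enters the pores.
3. Only afterwards, dry below 10 mbar for 30 minutes and test for residual solvent. Earlier vacuum would cool the liquid, however hot the bath.
4. Run calorimetry and X-ray diffraction on fresh and stored samples, because calorimetry can miss traces. Melting near 80 °C suggests external crystals, and 60–65 °C suggests confined ones.
5. Follow non-sink dissolution for two hours, because nearly amorphous batches can still release differently.
6. If release is slow, confirm the evaporation temperature before reducing the loading. Verify each new silica, since the evidence covers only one.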